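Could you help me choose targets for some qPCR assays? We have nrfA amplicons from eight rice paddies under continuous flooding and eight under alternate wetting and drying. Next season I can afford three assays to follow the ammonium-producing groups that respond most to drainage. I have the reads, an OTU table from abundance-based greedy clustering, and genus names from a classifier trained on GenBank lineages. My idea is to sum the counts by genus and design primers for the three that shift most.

Choose your targets by gene clade, which means redoing the names first. A genus can carry nrfA from several clades, so its total may mix opposite responses and sequences that no single primer pair covers. Clades also cross phyla, which divides the classifier's votes. Your strongest responders may therefore be labeled only Bacteria and be missing from your ranking.

Start with a protein tree of the references and known clade members. Give each gene copy its own clade, or "unassigned" if placement is doubtful. Retain environmental clones inside clades and fill their empty ranks with placeholders. Then attach the clade to all six ranks, from `CladeX_Bacteria` to `CladeX_Genus`.

Recluster your reads with OptiClust at 97%, because large greedy OTUs can swallow variants that respond differently. Classify the representatives, starting at 50% bootstrap support and adjusting that cutoff according to errors on held-out references.

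Now rank the drainage responses by clade and deepest supported taxon, keeping those that persist over about ten rarefactions. The accuracy of these labels is unproven, so confirm each candidate on the tree before designing primers from its sequences.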